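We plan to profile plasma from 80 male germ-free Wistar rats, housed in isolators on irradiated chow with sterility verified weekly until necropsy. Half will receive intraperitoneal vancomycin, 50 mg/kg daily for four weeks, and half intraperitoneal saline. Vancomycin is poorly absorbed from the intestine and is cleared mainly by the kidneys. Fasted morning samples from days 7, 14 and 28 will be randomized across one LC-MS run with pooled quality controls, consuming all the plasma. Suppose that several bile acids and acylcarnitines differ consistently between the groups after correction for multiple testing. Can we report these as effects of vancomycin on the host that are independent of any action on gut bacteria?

Your claim requires that gut bacteria had no opportunity to mediate the difference. In conventional rats, intraperitoneal dosing would not guarantee that, since even a small fraction of a daily dose of roughly 15 mg reaching the intestine could inhibit susceptible organisms. Your rats, however, have no gut bacteria to inhibit, so the argument does not depend on where the drug goes.

Contamination could undo this, but bacteria entering a germ-free gut typically reach enormous numbers within days. Weekly testing through necropsy makes it unlikely that a population large enough to shift plasma bile acids would escape notice. Irradiated chow can contain dead bacteria and their products, but both groups eat it, and dead cells have no growing wall for vancomycin to act on.

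The kidneys deserve consideration because reduced clearance can raise plasma acylcarnitines. As I recall, rat nephrotoxicity models generally use several times your dose, although subtler effects over four weeks remain possible. Either way, renal injury would itself be an effect on the host, as would peritoneal irritation or reduced appetite. These would matter if you claimed direct action on a particular metabolic pathway, but none requires bacteria.

Feeding and time of day can move these metabolites severalfold, which your fasted morning sampling controls. Signal may drift over 240 injections, but randomization keeps that drift from tracking treatment, and the pooled controls reveal it. Vancomycin's half-life in rats is short relative to the daily dosing interval, and it is much more polar than bile acids and long-chain acylcarnitines, so ion suppression is an unlikely explanation for consistent changes across both classes. Using all the plasma therefore leaves no essential test undone.

Yes, you can go ahead and report these as host effects independent of action on gut bacteria. There is little risk in that reading when it is stated for germ-free male Wistar rats under this regimen.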